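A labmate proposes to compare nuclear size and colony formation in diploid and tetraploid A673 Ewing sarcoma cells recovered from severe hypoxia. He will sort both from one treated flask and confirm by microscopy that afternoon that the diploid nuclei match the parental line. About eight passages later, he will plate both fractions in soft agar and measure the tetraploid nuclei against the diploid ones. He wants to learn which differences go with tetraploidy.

The weak point is that one afternoon's microscopy has to vouch for cells used eight passages later. In another Ewing line, diploids taken from severe hypoxia pass exactly this inspection, then show enlarged nuclei resembling their tetraploid siblings' after 6–10 passages in normal oxygen. Without the exposure, diploids show no such change. The explanation remains open, as does whether A673 behaves this way, so his experiment should find out.

I recommend sorting an untreated flask as well, giving four fractions. Both sorts should pair the DNA stain with a cell cycle reporter to distinguish tetraploid G1 from diploid G2/M. He should measure all four against parental nuclei that afternoon and again at plating. Following each fraction over time reveals which one moved, whereas two enlarged fractions simply look alike.

Colony counts should be referred to untreated diploids of equal passage, after confirming their stability. Any claim about tetraploidy alone also needs the untreated tetraploids. If only the treated diploids have gained nuclear area, he should determine their DNA content and stop calling them his diploid control.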